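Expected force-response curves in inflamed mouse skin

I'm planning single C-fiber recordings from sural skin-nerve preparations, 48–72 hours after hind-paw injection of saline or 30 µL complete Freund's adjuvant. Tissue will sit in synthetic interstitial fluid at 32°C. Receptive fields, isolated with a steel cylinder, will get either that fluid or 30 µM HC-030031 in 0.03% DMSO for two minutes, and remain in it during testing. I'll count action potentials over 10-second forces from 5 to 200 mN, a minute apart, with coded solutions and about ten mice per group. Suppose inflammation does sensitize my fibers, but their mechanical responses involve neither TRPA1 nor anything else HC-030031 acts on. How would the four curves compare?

With no relevant drug target involved, a difference between solutions would have to come from how they are applied. The clearest mismatch is that only the drug solution contains DMSO. At 0.03%, roughly 4 mM, it is well below the concentrations expected to alter C-fiber conduction or mechanical firing, so it should not visibly separate the curves.

Repeated forces can fatigue fibers, and fluid isolated in the cylinder can cool slightly. However, both solutions get the same cylinder, timing and force series, and a minute between stimuli limits fatigue. These effects might trim responses at high forces, but they should not mimic a drug effect or erase the sensitization.

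You should therefore see two overlapping pairs of curves, all rising with force and perhaps flattening toward 200 mN. The adjuvant curves with and without HC-030031 will lie together above the two saline curves, with more action potentials at a given force, probably most clearly at moderate to high forces. The saline curves will also coincide within sampling error. That amounts to an effect of inflammation, with no drug effect and no interaction between them.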